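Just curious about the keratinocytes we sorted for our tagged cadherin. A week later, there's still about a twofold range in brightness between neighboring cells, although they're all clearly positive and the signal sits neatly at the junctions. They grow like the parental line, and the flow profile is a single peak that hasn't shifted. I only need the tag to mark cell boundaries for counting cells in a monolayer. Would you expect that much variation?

Yes, a twofold range is entirely normal, even in a clonal line. Cells differ in size, cell cycle stage and how much protein they happen to be making, and a sort gate usually admits at least that much spread. Junction brightness also depends on the contributions of both neighbors and on how the contact is angled to the focal plane. With clean junctional localization, normal growth and a stable single peak, there's no reason to sort again.

For counting, you only need the dimmest boundaries to be visible. Set the exposure so that those are clearly above background, and use a local threshold or a tool such as Cellpose if you're automating it. Compare a few fields with a manual or nuclear count to check that dim neighbors aren't being merged, then go ahead. It's worth freezing a few vials now while the passage number is low.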